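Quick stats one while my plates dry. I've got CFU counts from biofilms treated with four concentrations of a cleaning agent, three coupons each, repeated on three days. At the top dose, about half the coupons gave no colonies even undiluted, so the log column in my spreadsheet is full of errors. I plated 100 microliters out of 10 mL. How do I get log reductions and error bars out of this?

Treat the zeros as below the detection limit. One colony from 100 microliters of 10 mL represents 100 CFU per coupon, so your limit is 2 logs, assuming one plate each. Enter 100 CFU for those coupons and flag them in a separate column. Don't drop them, since that discards your best kills.

Take log10 of CFU per coupon, then average the three coupons for each treatment within each day. Subtract each treated mean from that day's untreated mean. You now have three log reductions per concentration, and you report their mean and standard deviation, with n = 3 because days are your independent replicates. For a 95% confidence interval, use the mean plus or minus 4.30 times the SD divided by the square root of three.

At the top dose, substitution tends to understate both the kill and the scatter. Report that reduction as "at least" your calculated value, state how many of the nine coupons had no colonies, and plot it with a distinct symbol, showing the daily values in place of an error bar. If you need a formal comparison involving that dose, use censored (Tobit) regression with day as a block.

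Next time, plate 1 mL across several plates to lower the limit to 10 CFU, or filter the remaining neutralized suspension to get close to one.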